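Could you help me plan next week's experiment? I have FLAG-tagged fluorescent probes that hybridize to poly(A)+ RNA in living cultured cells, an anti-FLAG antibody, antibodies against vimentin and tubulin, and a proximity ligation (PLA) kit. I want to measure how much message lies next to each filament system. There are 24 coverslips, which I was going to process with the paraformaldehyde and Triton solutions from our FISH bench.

Fix in methanol for 10 minutes and follow with acetone for 2 minutes. Do this after a 15-minute recovery from probe delivery, using neat solvents at −20 °C and finishing with three PBS washes.

FISH habits are meant to protect RNA for later hybridization. Your probes will already be bound, so the protein takes priority. For vimentin, 1% paraformaldehyde yields fewer PLA puncta, even in cytoskeletal buffer, while methanol costs no detectable probe signal. Treat tubulin the same way, although the support there is only qualitative.

Spend your first coverslips on validation, since antibodies may differ.

1. Titrate the antibodies, beginning two- to twentyfold more dilute than for immunofluorescence.
2. Run both fixations in parallel on about 30 cells each, then repeat.
3. Include untagged probes and depolymerized filaments for each fixation. Both should be nearly blank.
4. Score puncta per RNA probe volume in whole-cell stacks.

Choose by specific PLA signal, provided probe volume and filament structure hold up. Ordinary staining can look identical under both fixations and cannot make this decision for you.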